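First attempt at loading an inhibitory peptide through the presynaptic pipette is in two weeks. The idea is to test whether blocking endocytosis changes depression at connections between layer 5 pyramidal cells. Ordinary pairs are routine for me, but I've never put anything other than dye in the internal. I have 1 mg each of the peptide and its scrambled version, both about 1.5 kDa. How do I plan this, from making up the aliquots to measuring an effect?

Build the experiment around comparing early and late trains within each pair, with peptide and scrambled control interleaved, blinded and matched for time since presynaptic break-in.

Each milligram is about 0.67 µmol, so 33 µl of water gives a nominal 20 mM stock. Check the solubility advice and net peptide content, spin the vial before opening, and freeze 2 µl aliquots at −80 °C. Adding 38 µl of internal gives 1 mM, a common starting point for dynamin-blocking peptides, though follow published values for yours. Thaw daily, spin, keep on ice and backfill just a few microlitres. Check pH and osmolarity on a trial batch.

Front-fill the tip with plain internal if sealing suffers. Patch the postsynaptic cell first, choose close neighbours and keep presynaptic access below about 20 MΩ. Take a baseline in the first five minutes, then allow 20 to 40 minutes for diffusion. Dye confirms axonal filling, although the peptide will probably lag.

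Short trains may miss an endocytosis block, so try 100 to 200 spikes at 20 Hz, followed by recovery pulses, every few minutes. Measure late EPSC amplitude relative to the first, and recovery rate, comparing the change over time between groups.

Use the next fortnight to run this with plain internal for about 50 minutes per pair. These connections can run down during dialysis, and you need to know your stable window before spending peptide. Watch for growth too. At layer 5A inputs to fast-spiking cells, presynaptic dialysis alone can raise release probability and deepen depression, which could pass for a peptide effect. Your connection may differ, but if first responses grow as paired-pulse ratio falls, make peptide versus scrambled after the plateau (allow about 30 minutes) your main comparison.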